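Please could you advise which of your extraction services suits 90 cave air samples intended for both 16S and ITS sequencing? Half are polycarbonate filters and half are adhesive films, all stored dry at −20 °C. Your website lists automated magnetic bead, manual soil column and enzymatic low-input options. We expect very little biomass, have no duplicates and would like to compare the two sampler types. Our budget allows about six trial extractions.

We would recommend the manual soil column option, with bead beating and a small elution volume, for both sampler types. Mechanical disruption matters because cave air is likely to carry fungal spores and tough actinobacteria, and manual handling lets us deal with any adhesive that gums up a tube. Enzymatic low-input extraction can lose less DNA but tends to underrepresent those organisms, so it is the runner-up only if bead beating is added. Automation mainly benefits larger sets with more biomass.

As you have no duplicates, please spend the six trials on unused collectors, ideally from the same batches. Spike two filters and two films with a whole-cell bacterial and fungal mock community, at roughly 10,000 to 100,000 cells each, and let them dry. One of each would go through the soil column, and one of each through the low-input method with bead beating. The last two trials would be a blank filter and a blank film through the soil column. Compare them by 16S and ITS qPCR, since yields will probably be too low for fluorometry. This will reveal only large differences, so stay with the column unless the alternative is clearly better on both materials. We would beat the films directly and check that their adhesive stays intact, as shed clumps may spoil purification. If only the films fail, any adhesive removal step must be validated before real ones are used, because soaking in acetone or ethanol and extracting the dried residue can lose the entire fungal signal.

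For the main run, we suggest extracting each collector whole, cut into pieces, and eluting in 30 to 50 µl to supply both libraries. Mix sampler types and sites across batches, and budget for sequencing an extraction blank per batch plus any field blanks, because reagent contaminants can dominate samples this sparse. If some extracts are too weak, concentrate them before considering pooling.

Even with one protocol, differences between samplers will reflect DNA recovery as well as collection, and the spiked trials will give you a rough measure of that. Please keep the samples frozen, ship them on dry ice, and include the film's product name and any sampled air volumes.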